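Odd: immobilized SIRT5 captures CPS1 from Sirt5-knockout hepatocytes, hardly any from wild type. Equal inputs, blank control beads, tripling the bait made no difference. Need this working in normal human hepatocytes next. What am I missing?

You're probably missing the acyl marks on CPS1. In knockout cells it accumulates succinyl and glutaryl lysines that SIRT5 binds, whereas wild-type cells have already removed most of them, so extra bait cannot help. Confirm by immunoprecipitating CPS1 from both and blotting for those modifications.

For human hepatocytes, inhibit deacylation before harvest, since inhibitor added at lysis cannot restore marks. Start with 10 mM nicotinamide for 24 hours alongside untreated cells, comparing capture relative to each input. This may need adjusting for CPS1, so check acylation and viability. If it falls short, knock down SIRT5 for four to five days. Keep NAD+ out of the binding reaction and use inactive H158Y bait to limit turnover, with knockout lysate as your positive control.

If the cells must stay unperturbed, start from isolated mitochondria and try crosslinking, expecting low recovery. Treating lysate with succinyl-CoA is another option, though it only shows that modified human CPS1 can bind.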